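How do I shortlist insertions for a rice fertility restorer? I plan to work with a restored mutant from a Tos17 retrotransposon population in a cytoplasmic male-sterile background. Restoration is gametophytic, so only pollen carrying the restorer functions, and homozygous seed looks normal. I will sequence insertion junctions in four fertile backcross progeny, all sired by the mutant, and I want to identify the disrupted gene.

The natural first move is to intersect the four lists. Do test whatever they all share, but save the insertions found in three plants and try those next if it fails.

In Mu-tagged CMS-S maize, the causal insertion is sometimes undetected in one fertile relative, so a strict intersection can throw out the gene. Missed calls and mixed-up samples are possible causes. So is a new restorer elsewhere in the genome, though direct evidence for that explanation is thin. Whether true noncarriers occur in your rice system isn't established, so check your own exceptions.

Run junction PCR on the fertile plants and repeat any negative with positive and negative controls. If the band appears, count that plant as a carrier. If it doesn't, leave the plant unresolved. The maize allelism cross depends on defective homozygous kernels, so it won't work with your normal seed. Use recombinants to separate linked insertions. Keep a candidate that most fertile plants carry, and accept it when independent alleles of that gene also restore fertility.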